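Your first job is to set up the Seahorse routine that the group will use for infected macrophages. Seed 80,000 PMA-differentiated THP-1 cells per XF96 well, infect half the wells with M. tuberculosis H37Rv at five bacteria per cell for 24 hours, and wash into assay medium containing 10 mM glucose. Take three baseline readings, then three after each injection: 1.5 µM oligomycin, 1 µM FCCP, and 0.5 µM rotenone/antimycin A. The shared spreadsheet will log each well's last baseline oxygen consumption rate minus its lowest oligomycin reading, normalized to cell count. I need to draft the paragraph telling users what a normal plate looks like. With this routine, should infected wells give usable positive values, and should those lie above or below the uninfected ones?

The logged value is the oxygen consumption that oligomycin removes, so I need to know what consumes oxygen in an infected well and what changes at that injection. Each receives 400,000 bacteria. The wash removes many free ones, but internalized and adherent bacilli keep respiring. Their consumption should be largely unaffected by brief exposure to this oligomycin dose, so it appears in both readings and cancels. The same holds for oxygen going into the macrophages' NADPH oxidase, provided that rate is steady.

Could that background climb enough to turn the difference negative? It would have to outweigh all the lost ATP-linked respiration at all three readings. After 24 hours the initial phagocytic burst is long over, and I have no good reason to predict another that large. With 10 mM glucose, glycolysis should sustain the cells through the block. FCCP comes later, so its dose cannot affect this number, and picking the lowest reading adds only a small upward bias.

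The direction then depends on where the macrophages send their fuel. Infection costs energy, which could raise respiration. However, inflammatory activation tends to divert pyruvate to lactate, and a substantial burden of virulent M. tuberculosis can damage mitochondria. Any oxygen use that shifts into proton leak persists after oligomycin and drops out of my subtraction. Even if total consumption held up, I would expect the ATP-linked part to shrink, though not to vanish in a mostly living monolayer.

Finally, the difference is divided by cell count. Five bacteria per cell may kill some macrophages, which could wash away or remain attached without respiring. Dividing by the 80,000 seeded would then exaggerate the decrease, so the denominator should be live attached cells, counted in matched wells washed at assay time.

I am confident about the positive sign and moderately confident about the ordering, so I would not make the ordering a pass criterion. My paragraph would read: "Oxygen consumption should fall after oligomycin in both groups, giving usable positive values. Infected wells are expected to lie below uninfected wells, by a margin that may vary between infections. Normalize to live attached cells at assay time."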